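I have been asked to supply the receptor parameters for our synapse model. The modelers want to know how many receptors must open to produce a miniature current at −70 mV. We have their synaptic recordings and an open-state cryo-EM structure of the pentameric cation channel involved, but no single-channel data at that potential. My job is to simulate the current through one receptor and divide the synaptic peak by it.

My count depends entirely on inward current. If the extracellular side entrances are too tight, pinning the deposited backbone could shrink that current severalfold and inflate my count by the same factor, despite the open pore. So I will give the agonist-bound protein about a microsecond with its backbone free and no field. I will then take two or more settled, still-open frames and hold each at its own coordinates under voltage. Since support for this fix is limited, I will request inward single-channel recordings before calling the count final.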